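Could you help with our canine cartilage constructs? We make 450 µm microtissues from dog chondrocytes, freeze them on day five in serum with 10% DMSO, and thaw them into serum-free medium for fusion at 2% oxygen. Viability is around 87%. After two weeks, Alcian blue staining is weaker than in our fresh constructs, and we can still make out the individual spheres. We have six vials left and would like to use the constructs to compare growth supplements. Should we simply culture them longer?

A pattern like yours can begin in the first minutes after thawing. Microtissues moved straight from freezing mixture into serum-free medium lose their surrounding protein as the DMSO leaves. This can kill their outermost cells, presumably by oncotic shock, an abrupt drop in protein-derived osmotic pressure. Those cells seem to stay lodged in matrix, so fusion buries them as boundaries that are low in glycosaminoglycan. I would not rely on extra culture time to erase them.

Your count fits this explanation without proving it. For evenly packed cells, the share within depth t of the surface is 1 − (1 − t/R)³, where R is the radius. With R at 225 µm, the outer 10 µm holds about 13%, which could be your entire loss.

Start again from a new vial, and keep the protein up until the DMSO has been washed out. Have every solution warm. Thaw at 37 °C and rinse the 1 mL of contents in 10 mL of DMSO-free medium with 90% serum. Follow with a five-minute soak in 50% serum and a second five-minute soak in 10% serum. Finish by washing and resuspending in your serum-free chondrogenic medium. Keep your present culture age and oxygen, which both favour good fusion.

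The evidence is early, and you should not assume it carries over to dogs. Before testing supplements, thaw one more vial your old way and include unfrozen microtissues, keeping donor, age and oxygen the same. Image live/dead staining by confocal microscopy, using ethanol-killed tissue as the dead reference, and look for a dead rim. Fourteen days later, compare the joints and the proportion of section area positive for Alcian blue.

If the washes help, you should see living surfaces and staining closer to that of fresh constructs. That would justify adopting them, although it would not prove the oncotic explanation, because they also alter DMSO removal.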